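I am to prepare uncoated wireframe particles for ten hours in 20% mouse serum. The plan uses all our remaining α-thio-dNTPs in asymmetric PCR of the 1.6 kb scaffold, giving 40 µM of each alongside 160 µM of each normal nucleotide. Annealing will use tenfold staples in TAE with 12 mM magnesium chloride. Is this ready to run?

Using everything we have sounds like pushing a treatment to its limit, which can carry a preparation past its best output. For that to happen, though, the dose must actually exceed the optimum. With these scaffolds, folding deteriorates at a 35% α-thio share and is poor at 50%, possibly from weaker pairing, even though PCR still delivers.

Our share is 40 out of 200, or 20%. That falls in the 15–20% range where serum survival is highest, so emptying the tubes happens to give the right recipe. I'll run it as written, with the ordinary anneal and routine folding check, and expect roughly half the particles to remain intact, twice the unmodified proportion.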